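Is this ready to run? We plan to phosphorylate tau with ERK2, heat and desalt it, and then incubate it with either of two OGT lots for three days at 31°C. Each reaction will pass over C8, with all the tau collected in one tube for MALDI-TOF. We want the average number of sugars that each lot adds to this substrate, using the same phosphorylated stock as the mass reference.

You are putting a highly varied mixture onto a column, which can be troublesome when a subtle difference must be resolved within it. C8 no longer detectably enriches O-GlcNAc tau once it is phosphorylated, probably because the assorted phosphoforms blur the sugar's small shift. That is why preparations seeking high occupancy glycosylate, enrich and recycle before adding kinase.

The loss matters only if you need to separate sugar-rich from sugar-poor molecules, however, and you are collecting them all together. The unenriched average is exactly what you want to measure.

Go ahead in the order you describe. Pool all the tau from each run, subtract the mean mass of the phosphorylated stock, and divide by 203 Da to compare the lots.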